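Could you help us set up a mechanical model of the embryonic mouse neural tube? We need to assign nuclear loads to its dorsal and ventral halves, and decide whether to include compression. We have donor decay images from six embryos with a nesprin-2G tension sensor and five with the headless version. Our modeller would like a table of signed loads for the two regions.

The usual input would be sensor minus headless lifetime, but that could build fictitious compression into your model. Although truncated controls normally read shorter, nesprin-2G and NEMP1 controls can read longer in mouse embryos. Support for this is still sparse, so check yours.

1. Extract lifetimes without the probable autofluorescence. Fit two exponentials to each complete field, carry its fast lifetime and instrument response into the nuclear fits as constants, and retain the slow lifetime alone. Exclude late background consistently.
2. Compare sensor and headless means after confirming that both localise to the envelope. Headless should agree dorsally and ventrally.
3. Add a donor-only reference. Expect it to be longest, marking zero FRET only.
4. Compare Rho-kinase inhibitor with vehicle, and test stretch for changes in mean and variance. If the sensor starts below headless and shortens further on relaxation, headless cannot be your zero.

Once force dependence holds, give your modeller the sensor's dorsal versus ventral difference, with uncertainty across embryos. It ranks the loads but cannot justify compression or absolute forces.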